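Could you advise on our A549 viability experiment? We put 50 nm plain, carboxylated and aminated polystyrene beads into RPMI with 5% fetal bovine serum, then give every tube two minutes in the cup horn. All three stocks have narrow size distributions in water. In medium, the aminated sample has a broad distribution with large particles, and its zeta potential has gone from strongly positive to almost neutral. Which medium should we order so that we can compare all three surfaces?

Most people would start by reducing the serum or changing the medium, reasoning that neutral beads must stick together. Before you do, try leaving out the cup horn. Sonication can aggregate aminated beads under conditions that suit the other two, whereas vortexed beads can remain mostly single despite losing their charge.

1. Make a fresh dilution of each stock and divide it in two. Only vortex one portion, and sonicate the other as usual.
2. Size both straight away by light scattering, including bead-free medium. Broadening confined to the sonicated portion means you should omit that step. If both look bad, examine the medium, concentration and stock.
3. For each surface, adopt the mildest treatment that reliably yields one main peak near bead size and a polydispersity index of roughly 0.2 or below. Verify mostly single beads by electron microscopy.
4. Dose immediately, and size again at your endpoint, since aminated beads cluster over a day regardless.

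This behavior has not been established across suppliers, so repeat the check with your lot. Otherwise, aggregation could masquerade as a difference in surface toxicity.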